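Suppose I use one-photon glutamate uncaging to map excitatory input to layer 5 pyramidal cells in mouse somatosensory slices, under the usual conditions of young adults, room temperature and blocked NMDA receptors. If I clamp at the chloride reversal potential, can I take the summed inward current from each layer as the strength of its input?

Not on its own. Uncaging triggers fast inhibition from parvalbumin (PV) cells, which lowers the excitation you measure even at that holding potential. Roughly a third of the layer 2/3 and layer 4 input visible with PV cells silenced is absent from a standard map.

The favored explanation, still unconfirmed, is that PV cells prevent presynaptic excitatory neurons from firing, which your clamp could do nothing about. Inhibition may also obscure currents in poorly clamped dendrites. Silencing helps in either case.

Express eNpHR3.0 throughout the mapped area by injecting a Cre-dependent virus into PV-Cre mice 2–4 weeks in advance. Record each cell's map both in darkness and under full-field 593 nm light, lasting from 7 ms before each flash to 60 ms after. Use enough light to eliminate evoked firing in labeled cells. Bath GABA-A antagonists are a poor substitute because they can make slices epileptiform.

Silencing might also widen the area each flash excites, so don't equate the added current with newly found connections. Publish the two maps together, layer by layer.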